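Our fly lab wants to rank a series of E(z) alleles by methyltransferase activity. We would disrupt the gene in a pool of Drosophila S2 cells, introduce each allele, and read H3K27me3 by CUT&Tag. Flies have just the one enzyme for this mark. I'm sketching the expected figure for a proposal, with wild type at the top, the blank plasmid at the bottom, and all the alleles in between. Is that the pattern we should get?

You may, but the blank plasmid need not be the bottom. In bulk-edited human K562 cells, an EZH2 knockout carrying empty vector keeps more H3K27me3 by CUT&Tag than one carrying catalytically dead EZH2. For S2 cells, that is a risk to check. If it applies, inactive alleles could fall beneath your blank and weak ones could look like nulls.

Having a single enzyme doesn't rule it out. One possible explanation in human cells involves the paralog EZH1, but another is that dead protein suppresses working enzyme left in the edited pool, which requires no paralog.

Add a bar for catalytically dead E(z) to your sketch. Make it in the same plasmid, process it with the other arms at matched expression, and confirm that your alleles express and assemble normally. Then express every normalized signal, including the blank's, as 100 × (sample − dead)/(wild type − dead).

Write the rule into the proposal: if the two controls agree, either defines zero, and if the blank is higher, dead E(z) defines zero with the blank reported beside it.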